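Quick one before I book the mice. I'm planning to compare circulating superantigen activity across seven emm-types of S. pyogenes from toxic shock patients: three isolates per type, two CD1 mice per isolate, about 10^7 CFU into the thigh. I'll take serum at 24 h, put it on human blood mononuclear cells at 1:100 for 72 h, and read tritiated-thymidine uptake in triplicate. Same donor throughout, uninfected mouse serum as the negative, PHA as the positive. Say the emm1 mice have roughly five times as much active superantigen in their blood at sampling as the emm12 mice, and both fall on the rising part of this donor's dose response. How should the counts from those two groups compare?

Let's draw the donor's curve, with active superantigen along the bottom and thymidine counts up the side. We dilute both sets of sera 1:100, so the fivefold difference survives into the wells, and we've placed both on the rising part. What could disturb that order?

We might worry that emm1 simply survives or spreads better in the thigh. That could easily explain some or all of a fivefold gap, and it would matter if we claimed more superantigen per bacterium. But we're asking about circulating activity, and the cells respond to what is in the serum however it got there. Thigh and blood colony counts would help explain the difference without changing our prediction.

Next, our negative comes from healthy mice. It matches the effect of mouse serum itself, but infected serum also carries cytokines, acute-phase proteins and other bacterial products, and these needn't cancel between emm-types. To erase the difference, they would have to selectively suppress the emm1 wells or drive substantial division in the emm12 wells. At 1% serum, with several mouse cytokines acting poorly on human cells, that is unlikely to rival a superantigen, which recruits whole V-beta families at tiny concentrations. Carried-over live streptococci could spoil a well, but the usual penicillin in the medium deals with them.

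So we expect higher counts from the emm1 sera than from the emm12 sera, with both above uninfected serum. We shouldn't expect exactly five times the counts, because proliferation usually rises roughly with the logarithm of dose over this range, so the ratio will probably be smaller. PHA confirms that the cells can respond but doesn't calibrate that curve. If we want to recover the fivefold figure, we titrate the sera and look for emm1 matching the emm12 counts at about five times greater dilution.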